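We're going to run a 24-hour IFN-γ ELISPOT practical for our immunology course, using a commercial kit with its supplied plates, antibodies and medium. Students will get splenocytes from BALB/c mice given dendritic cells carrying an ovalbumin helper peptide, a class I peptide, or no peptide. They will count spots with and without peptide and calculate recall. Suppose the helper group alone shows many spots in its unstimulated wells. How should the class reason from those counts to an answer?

Start with what a spot records: a cell that secreted IFN-γ during a day in culture. Even a no-peptide well measures cells and medium together.

Let B be the number of cells that make spots without peptide, R the number that respond to peptide, and O the number belonging to both sets. A cell makes only one spot, so ideally:

No-peptide count = B

Peptide count = B + R − O

Difference = R − O

When B is small, O must be small, and subtraction works. When B is large, subtraction can remove much of the real recall.

Next, consider what sets B. It is tempting to credit activation in the mouse, since the clean groups shared the medium. But that assumes the medium affects differently primed cells alike. A proprietary kit medium can give high counts in some mice immunized with this helper peptide while another group stays clean. The informative comparison therefore holds the cells constant and changes the medium.

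1. Freeze spare cells from every mouse, and record each animal's no-peptide counts.
2. Prepare RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin. Add no serum.
3. If background is high, plate affected and clean animals' cells in both kit medium and this RPMI, at 400,000 per well.
4. In each medium, include matching peptide at 20 µg/mL, irrelevant peptide, no peptide and a positive control. Incubate for 24 hours and develop as the kit directs.

If recall collapses along with B, check viability and positive controls. If B stays high in both media, investigate handling and activation in vivo. If it is now low in both, suspect freezing or the first run.

If B falls only in RPMI and recall survives, have students report medium-dependent background, without inferring the cells' state at harvest, and calculate recall from RPMI wells for every group.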